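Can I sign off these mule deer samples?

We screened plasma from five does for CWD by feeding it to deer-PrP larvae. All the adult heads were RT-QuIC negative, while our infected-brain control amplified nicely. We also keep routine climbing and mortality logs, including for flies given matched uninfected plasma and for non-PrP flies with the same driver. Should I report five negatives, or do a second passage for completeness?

Open those logs first. Unlike brain, infected plasma can accelerate climbing loss and death while leaving heads RT-QuIC negative, even after another passage. Your brain control therefore cannot validate these negatives.

Regress climbing performance on age for every vial. Significantly steeper decline than with uninfected plasma, confined to PrP flies, makes that doe presumptively positive whatever the fly RT-QuIC says. Shorter survival by log-rank test strengthens the call. Before reporting "not detected", check that plasma from a confirmed case produces the phenotype. This rule remains unvalidated, so confirm positives independently in donor material.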